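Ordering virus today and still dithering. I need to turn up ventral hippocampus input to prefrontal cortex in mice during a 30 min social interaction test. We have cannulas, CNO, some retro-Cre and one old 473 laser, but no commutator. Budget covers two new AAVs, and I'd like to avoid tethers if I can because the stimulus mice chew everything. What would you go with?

I'd order AAV8-hSyn-DIO-hM3Dq-mCherry and the matching DIO-mCherry control. With your retro-Cre, they let you excite the prefrontal-projecting hippocampal neurons using an i.p. injection and no tether.

1. Inject about 300 nl of retro-Cre per side into medial prefrontal cortex, starting from AP +1.8, ML ±0.35, DV −2.4 mm from bregma.
2. In the same surgery, put 300 nl of DIO virus, at roughly 3 to 5 × 10¹² vg/ml, into each ventral CA1/subiculum (around AP −3.3, ML ±3.2, DV −4.2). Check both sites with dye first, and allow four to six weeks for expression.
3. Run a few mice ahead to confirm that the retro-Cre still works and that CNO raises c-Fos in mCherry cells relative to vehicle. Start at 0.5 to 1 mg/kg and watch for behavioral arrest or twitching, because strong hippocampal activation can cause seizures.
4. Habituate the mice to injections, then give CNO 30 minutes before testing. Run both virus groups with CNO and vehicle, counterbalanced a week apart, using a new stimulus mouse each time. Score locomotion and anxiety too, since either could change interaction time.

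The main compromise is that you also drive these neurons' collaterals, so your conclusion will be about prefrontal-projecting cells. Infusing CNO through your cannulas looks more specific, but hM3Dq at terminals can suppress release and turn the input down. That may not hold in your pathway, so use that route only if slice recordings show that CNO increases evoked EPSCs there.

If you need precise timing or stimulation at the prefrontal terminals, buy CaMKII-ChR2(H134R)-eYFP and its eYFP control instead. Start with 5 ms pulses at 10 to 20 Hz and about 5 mW at the tip, in short epochs, after checking that the old laser holds its power. Thirty minutes without a commutator is usually manageable with a slack, metal-jacketed patch cord, and putting the stimulus mouse under a wire cup limits chewing if your design allows it.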